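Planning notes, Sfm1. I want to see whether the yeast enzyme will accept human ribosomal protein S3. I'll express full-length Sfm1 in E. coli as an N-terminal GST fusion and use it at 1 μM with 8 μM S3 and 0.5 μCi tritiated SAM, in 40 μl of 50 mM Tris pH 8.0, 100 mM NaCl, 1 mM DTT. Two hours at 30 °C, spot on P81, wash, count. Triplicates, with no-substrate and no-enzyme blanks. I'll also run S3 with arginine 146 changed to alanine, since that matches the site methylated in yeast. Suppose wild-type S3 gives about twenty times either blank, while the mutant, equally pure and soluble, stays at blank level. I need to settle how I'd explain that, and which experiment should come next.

The informative comparison is between two S3 proteins exposed to the same enzyme and SAM. GST could alter Sfm1 folding or substrate access, but a signal twenty times background shows that the fusion works. The tag might change the absolute rate, yet it is unlikely to create a dependence on precisely the arginine used in yeast. Enzyme self-methylation is covered by the no-substrate blank, and methylated contaminants should appear with both equally pure preparations.

Recovery on P81 need not cancel automatically, because the paper binds positive charge and the mutant has lost an arginine. However, S3 is a basic protein with dozens of arginines and lysines. Losing one could hardly cause the roughly twentyfold or greater fall in retention needed to explain the result.

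The remaining difference is that alanine removes both a possible methyl acceptor and a possible recognition contact. Arginine 146 could therefore be required for methylation elsewhere, and solubility does not exclude a local structural change. Its correspondence to the yeast site makes this the less likely explanation, although counts cannot locate a methyl group.

The result supports yeast Sfm1 accepting human S3 in vitro, with arginine 146 as the likely principal or only site. The next experiment should be tandem mass spectrometry of wild-type S3 incubated with and without Sfm1, using excess unlabelled SAM, roughly 100 μM, since the tracer would modify only a small fraction. With a protease giving a suitable peptide across residue 146, an enzyme-dependent gain of 14 or 28 Da there would establish the site and distinguish monomethylation from dimethylation.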